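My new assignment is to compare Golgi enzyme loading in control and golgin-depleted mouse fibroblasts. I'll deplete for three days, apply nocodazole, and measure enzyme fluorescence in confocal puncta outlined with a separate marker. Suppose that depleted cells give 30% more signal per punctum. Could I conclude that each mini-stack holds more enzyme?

I'd be comparing objects without knowing how many units each represents. Merging makes objects fewer and fuller with no change in their members. Neural clustering has a similar pattern, where related signals probably get lumped together and too few encoded variables are reported.

If depletion made more stacks adjoin, I'd mistake pairing for loading.

In endothelial cells, about half the objects left by nocodazole can be dimers, inflating averages 1.5-fold. Results elsewhere conflict, and for fibroblasts it's only a suspicion. I'll check pairing and stack length in both groups by electron microscopy, with 0.6 μm as a first guess. Then I'll convert deconvolved lengths to whole stacks, minimum one, and compare total signal divided by total stacks. A real loading increase should survive that.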